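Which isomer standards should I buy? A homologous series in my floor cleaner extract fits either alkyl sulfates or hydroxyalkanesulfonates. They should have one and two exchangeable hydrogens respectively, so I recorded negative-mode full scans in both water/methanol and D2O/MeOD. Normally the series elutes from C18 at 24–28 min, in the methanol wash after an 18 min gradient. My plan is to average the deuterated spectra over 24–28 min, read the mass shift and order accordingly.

**Best answer:** Locate the series in the deuterated run before averaging anything. Your interval may now contain only background, which could send you after the wrong isomer. Surfactants with a polar head and long apolar tail that normally elute in the methanol hold can run up to roughly 10 min ahead in D2O/MeOD.

For each homologue, extract both the original m/z and that value plus 1.00628, from 16 min to past 28 min. Inspect 18–21 min first, expecting narrower peaks packed together. Cover the whole range, since not every late compound moves.

Accept partners when their accurate masses fit and the homologues move consistently, then confirm with fragments acquired over that same wide window. Because [M−D]⁻ gains (n−1) × 1.00628, an unchanged mass means n = 1 and supports alkyl sulfates. A gain of 1.00628 supports hydroxyalkanesulfonates, provided it is not the carbon-13 peak, 0.0029 Da lower.

This retention effect has only been described on one column type. You can check yours by running any late-eluting anionic surfactant you already own in both eluents.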